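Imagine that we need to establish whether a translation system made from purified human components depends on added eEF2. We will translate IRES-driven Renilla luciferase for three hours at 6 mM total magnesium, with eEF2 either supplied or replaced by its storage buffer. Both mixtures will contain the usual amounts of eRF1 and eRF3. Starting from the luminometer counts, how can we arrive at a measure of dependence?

Each reading is the sum of background and light from active luciferase. Within the instrument's linear range, the second term is proportional to the amount of active enzyme. To make that enzyme, a ribosome must travel through roughly three hundred codons, and eEF2 drives translocation at each one. Without it, the chain is never built, and activity essentially disappears.

This reasoning fails for a factor that acts only once the whole enzyme has been synthesized. When eRF1 and eRF3 are omitted from hours-long reactions, activity falls only slightly, and the defect shows as some product in slower, RNase-resistant bands. Labs differ on that result, so a question about release factors calls for checking one's own mixture by blot as well as by activity. Here both release factors are supplied and the missing component is needed for elongation, so activity is the right measure.

The calculation follows from three readings. Let C be the mean count from the complete mixture, M the mean without eEF2, and B the mean without template. Then C − B represents enzyme made with added eEF2, and M − B represents enzyme made without it. The proportionality constant cancels in their ratio, giving a residual activity of R = (M − B)/(C − B). Dependence is 1 − R.

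To obtain these values, prepare one master mix lacking eEF2 and template, and divide it into three sets of triplicate tubes. Give the first set eEF2 and template, the second storage buffer and template, and the third eEF2 and water. Incubate them together for three hours. Read equal volumes with the same substrate and timing, making sure that C is well above background and within the linear range.

Calculate R from the means, expecting a value close to zero. With a strong complete reaction and an omission reading near background, conclude from luminescence alone that the system depends on added eEF2.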